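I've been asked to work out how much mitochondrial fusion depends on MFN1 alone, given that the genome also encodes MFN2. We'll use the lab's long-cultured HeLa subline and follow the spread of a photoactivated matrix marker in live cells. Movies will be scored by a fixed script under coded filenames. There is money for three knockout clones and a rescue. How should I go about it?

Biased scoring is what people usually fear with mitochondrial images, but the script and coded files take care of that.

The softer spot is the word "wild-type". It tells me that nobody has edited these cells, and says nothing of what they express. If a lineage has lost a product along the way, each derivative starts with that loss, and comparing derivatives will never bring it to light.

If our subline makes no MFN1, deleting it will suggest that fusion doesn't use it. If it makes no MFN2, my single knockout is effectively a double, and I could blame a collapse of fusion on losing MFN1 alone. Three clones would agree, and rescue would work.

I have no evidence of either in our HeLa. The precedent is FASTKD2, undetectable in some HAP1 stocks but apparently present in other laboratories' cultures, so I need to test the actual cells.

First, then, come RT-PCR and immunoblots for both mitofusins, with antibodies that tell them apart and an expressing line on the same gel. I'll load enriched mitochondria as well as lysate and probe for a mitochondrial loading control. If MFN1 is absent, I'll choose another line. If MFN2 is absent, I'll move to cells with both, or supply it to parent and knockout alike. Only then will I order guides. In the finished clones I'll check whether MFN2 has climbed or dropped, and whether restoring MFN1 brings it back.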